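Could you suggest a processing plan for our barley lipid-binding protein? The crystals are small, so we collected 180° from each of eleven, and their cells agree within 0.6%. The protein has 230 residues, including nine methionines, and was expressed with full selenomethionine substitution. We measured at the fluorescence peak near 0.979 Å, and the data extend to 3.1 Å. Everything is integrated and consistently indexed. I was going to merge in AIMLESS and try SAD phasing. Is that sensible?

Nine seleniums in 230 residues, measured at the peak, should give Bijvoet differences of several percent. Merging becomes decisive when differences are only about 1%, as with native sulfur, because residual scaling errors can bury them. That calls for local scaling and anomalous weighting, but your signal should comfortably survive ordinary scaling.

Go ahead with AIMLESS, keeping Friedel mates separate. Check the anomalous correlation, choose a resolution cutoff in SHELXC, and search for about nine seleniums per molecule in SHELXD. Then run density modification in both hands and build into the interpretable map.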